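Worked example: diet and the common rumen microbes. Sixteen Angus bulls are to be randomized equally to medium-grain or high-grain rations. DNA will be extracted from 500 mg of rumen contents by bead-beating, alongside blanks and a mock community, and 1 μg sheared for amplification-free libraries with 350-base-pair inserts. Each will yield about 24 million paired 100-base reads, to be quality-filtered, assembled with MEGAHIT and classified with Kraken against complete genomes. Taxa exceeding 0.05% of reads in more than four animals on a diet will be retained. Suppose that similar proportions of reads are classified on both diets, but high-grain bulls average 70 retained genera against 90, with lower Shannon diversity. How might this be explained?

Shotgun classification against complete genomes works best on material such as human stool or defined cultures. It relies on cells being lysed, sufficient microbial reads being obtained, and the organisms having sequenced relatives. Rumen contents meet the first two conditions reasonably well with bead-beating and this sequencing effort, but meet the third only partly.

Shallow sequencing could lower apparent richness if genera near the cutoff were represented by only a few reads. However, 0.05% of 24 million is 12,000 read pairs. Even if the threshold applied only to classified reads and just a tenth were classified, it would be about 1,200, with roughly 3% counting error. That cannot plausibly remove twenty genera from one diet, and Shannon diversity is little influenced by the very rare organisms that are missed.

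Reference coverage deserves more thought, because many rumen bacteria, protozoa and fungi lack complete genomes. To create the difference, high grain would have to shift diversity into organisms that go unrecognized or are lumped under a few names. Similar classified proportions argue against a large shift into unrecognized organisms. Some lumping remains possible, but it is more likely to affect names and exact counts than to reverse the pattern.

The likeliest explanation is a real ecological narrowing. Additional starch ferments rapidly, increases volatile fatty acid production and lowers rumen pH. This favours starch users, lactate users and acid-tolerant groups, such as some Prevotella, Succinivibrionaceae, Selenomonas and Megasphaera, while reduced fibre and greater acidity disadvantage cellulolytic organisms such as Fibrobacter. Dominance by fewer groups lowers Shannon diversity and pushes other genera below 0.05%. The finding therefore means fewer common, classifiable genera, without implying that twenty have disappeared. Rumen pH and fermentation acid measurements would test the proposed mechanism.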